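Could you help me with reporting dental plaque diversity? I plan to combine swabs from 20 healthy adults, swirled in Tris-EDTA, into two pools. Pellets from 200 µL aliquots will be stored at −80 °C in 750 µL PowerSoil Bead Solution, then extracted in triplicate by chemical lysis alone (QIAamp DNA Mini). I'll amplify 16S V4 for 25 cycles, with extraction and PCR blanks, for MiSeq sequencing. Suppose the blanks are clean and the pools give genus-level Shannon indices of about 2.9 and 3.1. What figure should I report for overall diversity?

The Shannon index reflects both the number of genera and how evenly reads are spread among them. It is driven mainly by common and moderately abundant genera, so it changes little when a few rare ones are missed. Freezing at −80 °C should preserve those proportions, and your clean blanks argue against inflation by contaminants.

Lysis without bead beating can under-recover tough Gram-positive organisms such as Actinomyces and Streptococcus, so it is worth asking how far that could move the index. As a rough illustration, halving the recovery of a group that makes up 40% of the community would reduce it to 25% of the reads. That is noticeable in a composition plot, but with dozens of genera still contributing, it would typically shift Shannon by only about 0.1 to 0.2, comparable to the gap between your pools. It would not materially change a summary at this precision.

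Report a genus-level Shannon index of about 3.0, giving the two pool values of 2.9 and 3.1. Assuming natural logarithms, that corresponds to about 20 equally abundant genera. Average the extraction triplicates within each pool, so that your sample size is two pools, and describe the figure as the diversity of pooled plaque. Suitable wording would be: "Pooled plaque from 20 healthy adults had a mean genus-level Shannon index of 3.0 (two pools, 2.9 and 3.1; QIAamp extraction, 16S V4 sequencing)."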